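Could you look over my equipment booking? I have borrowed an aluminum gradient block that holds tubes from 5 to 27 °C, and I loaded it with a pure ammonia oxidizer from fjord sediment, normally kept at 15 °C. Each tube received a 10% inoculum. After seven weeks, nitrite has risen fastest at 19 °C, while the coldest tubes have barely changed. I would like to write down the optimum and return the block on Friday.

Ask to keep the block. Your inoculum allows only log2(1/0.1), or about 3.3, doublings, and a cold-adapted organism can race through those at a temperature it cannot tolerate indefinitely. Even a second round can flatter it, since slowing may continue into the third.

Run triplicate lines at 19 °C, at the positions about 2 °C to either side, and at 15 °C as your control. Take each through at least three passages in its own position, always transferring 10% at the same nitrite concentration. For every tube, record final nitrite and fit the exponential slope of ln(nitrite) against time.

Plot both against passage number. Exclude positions where either keeps dropping relative to the control, and extend any doubtful series. Your optimum is the fastest position whose rate holds. Evidence for this delayed decline comes from one strain, so 19 °C may well pass.

Allow a year or more for the cold tubes, moving them to incubators if necessary. Sample them every two to four weeks, and check small gains against sterile blanks and evaporation losses.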